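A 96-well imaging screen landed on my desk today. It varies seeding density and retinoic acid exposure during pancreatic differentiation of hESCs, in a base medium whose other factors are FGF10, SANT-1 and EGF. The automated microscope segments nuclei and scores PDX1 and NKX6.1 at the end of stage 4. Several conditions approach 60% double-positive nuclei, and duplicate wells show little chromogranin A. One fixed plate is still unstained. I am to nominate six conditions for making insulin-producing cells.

A well scores highly whenever its nuclei carry both markers, whatever else they express. With BMP signaling uninhibited, those same nuclei may harbor an intestinal program that accompanies dismal endocrine output. Sparse chromogranin doesn't exclude this.

I'll stain the spare plate for both markers plus CDX2 and calculate the CDX2+ fraction among PDX1+/NKX6.1+ nuclei, since whole-well signal includes NKX6.1-negative neighbors. Plentiful CDX2-negative progenitors earn only a nomination. Stage 2 LDN193189 can clear much CDX2 without the yield benefit of sustained Noggin, so C-peptide/NKX6.1 after identical induction must decide.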